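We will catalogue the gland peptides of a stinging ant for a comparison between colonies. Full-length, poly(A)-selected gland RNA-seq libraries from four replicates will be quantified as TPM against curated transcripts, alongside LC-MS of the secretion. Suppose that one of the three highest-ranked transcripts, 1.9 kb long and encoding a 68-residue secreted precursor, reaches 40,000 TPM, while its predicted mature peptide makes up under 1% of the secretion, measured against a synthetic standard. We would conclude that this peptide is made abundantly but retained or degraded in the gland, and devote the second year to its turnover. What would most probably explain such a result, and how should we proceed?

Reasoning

What does 40,000 TPM actually measure? It measures reads assigned to a reference sequence. Here the coding region is about 207 bases out of 1,900. Nearly nine tenths of the sequence could collect reads without saying anything about the peptide. That is also unusually long for a small venom precursor's message.

What else could supply those reads? The long flank might contain a repeat, overlap another gene, or be wrongly joined to an abundant RNA. Mitochondrial ribosomal RNA is one candidate, since it is rich in A and T and often survives poly(A) selection. A shorter RNA lacking the coding region would do the same. Do four replicates protect me? No, they share the reference. Does curation? It may confirm the precursor without validating the whole flank. Does length normalisation? No, it simply averages a local pile of reads over the entire transcript.

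Could the peptide instead be plentiful but unseen? The synthetic standard largely removes poor ionisation as an explanation. But it only vouches for the predicted form. Different cleavage, glycosylation or dimerisation would move the real product to another mass. That remains possible, though it leaves the odd transcript length unexplained.

What about retention or degradation? Neither has been measured. Both assume abundant synthesis, which these counts have not established.

My leading explanation is an inflated TPM, driven by reads outside the coding region. I hold that with moderate confidence, and I am much surer that turnover is a premature conclusion. I would plot coverage along the transcript and requantify using coding regions alone. The full-length libraries already allow this. If coding coverage is low, the discrepancy disappears. If it stays high, I would search the existing spectra for modified or differently cleaved forms. I would not assign the second year to turnover unless the gap survives both checks.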